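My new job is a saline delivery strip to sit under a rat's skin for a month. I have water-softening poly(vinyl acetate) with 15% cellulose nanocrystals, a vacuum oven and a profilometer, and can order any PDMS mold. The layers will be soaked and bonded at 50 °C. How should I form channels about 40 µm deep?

It would be easy to pick whichever method gives the best trace. But that grades the part before it has faced anything, and looking intact is easier than working. Drug-arrested Leishmania parasites can keep out a death stain although most of their cultures never regrow, because a sound membrane doesn't ensure division.

My trace would be the stain, with bonding and implantation still ahead. It would lead me to plain casting and peeling, whose handsome 40 µm grooves end up 10–20 µm deep once sealed.

So I'll cast, vacuum-dry at 60 °C for a week, and press the film on its mold at 90 °C for an hour before demolding. Pressing preserves the shape, possibly by densifying the film. No pressure is established, so I'll find the lowest that gets test pieces through bonding, judged by cross-sections. The cover gets pressed too. And I'll order 50 µm wide ridges: evidence in animals is thin, but that width keeps delivering, whereas pressed 100 µm channels collapse.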